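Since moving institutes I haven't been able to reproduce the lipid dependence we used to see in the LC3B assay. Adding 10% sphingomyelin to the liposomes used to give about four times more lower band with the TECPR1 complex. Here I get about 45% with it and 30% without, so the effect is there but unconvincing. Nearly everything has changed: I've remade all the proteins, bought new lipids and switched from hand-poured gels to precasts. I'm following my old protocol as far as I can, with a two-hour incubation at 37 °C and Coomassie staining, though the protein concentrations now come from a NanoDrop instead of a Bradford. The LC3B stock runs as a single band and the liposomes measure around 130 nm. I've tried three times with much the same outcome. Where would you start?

I'd first check that the lower band is all lipidated. ATG7 makes soluble AMPylated LC3B, which may co-migrate on your new gels and inflate both numbers.

1. Pellet both reactions and a no-ATG3 control (180,000 × g, 30 minutes). Run equal proportions of pellet and supernatant, and divide the lower pellet band by all LC3B in both.
2. If lipidation really is 30% without sphingomyelin, a fourfold increase is impossible, and you may be nearing the plateau. Sample both liposome types at 5, 15, 30, 60 and 120 minutes. If the gap is larger early, use that time or reduce TECPR1 complex three- to tenfold.
3. Compare your stocks by Bradford, since changing methods may have changed how much enzyme you add. Use each protein's extinction coefficient on the NanoDrop.
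4. If early rates are also similar, check the lipids against your old order. More PE, greater unsaturation or more anionic lipid can raise the background. Remake both batches together, making sure that the sphingomyelin dissolves fully.

Include a no-TECPR1 control. If that also gives substantial pelleted product, lower the PE or ATG3.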